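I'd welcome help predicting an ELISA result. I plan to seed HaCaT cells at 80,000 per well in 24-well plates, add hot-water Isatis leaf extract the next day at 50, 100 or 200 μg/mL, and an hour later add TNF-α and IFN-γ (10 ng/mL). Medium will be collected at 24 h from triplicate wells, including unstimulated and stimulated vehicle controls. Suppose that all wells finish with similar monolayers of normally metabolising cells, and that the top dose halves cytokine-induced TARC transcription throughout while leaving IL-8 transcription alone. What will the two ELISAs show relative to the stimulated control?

Let's go from transcript to medium. Both chemokines are secreted and accumulate over 24 hours. The extract is present before stimulation and the monolayers end up equivalent, so halving induced TARC transcription throughout should roughly halve the induced protein we collect.

Could basal secretion blur that? We would still have the unstimulated contribution, but it is normally small after TNF-α and IFN-γ stimulation. If it were a tenth of the stimulated level, we would read 55% instead of 50%.

Could the coloured extract interfere with the assays? In a sandwich ELISA, we wash it away before developing the colour. It would have to bind the chemokine or block capture substantially, which is unlikely at these concentrations, especially in diluted medium. A standard spiked into extract-containing medium would confirm that.

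So at 200 μg/mL we expect TARC at about half the stimulated control, or slightly above, and IL-8 about equal to that control. Both should remain above unstimulated levels. The lower doses will probably reduce TARC less, although we cannot fix their values from the information given.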